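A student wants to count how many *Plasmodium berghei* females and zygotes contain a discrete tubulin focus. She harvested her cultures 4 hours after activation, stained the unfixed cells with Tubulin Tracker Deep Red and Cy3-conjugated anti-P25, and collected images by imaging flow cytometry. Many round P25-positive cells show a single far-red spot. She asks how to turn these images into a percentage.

The usual approach is to stain directly and count, which misleads when cells exclude the dye. Signal requires both polymer and entry. Intact 24-hour ookinetes therefore stay largely dark, and brief lysophosphatidylcholine treatment reveals microtubules in only some. These cells were harvested at 4 hours, when the dye enters unaided, so direct staining is appropriate.

Gate on P25 and shape, then calculate 100 × cells with a focus ÷ all gated cells. Experience varies among laboratories, so check that the foci are distinct in your own images.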